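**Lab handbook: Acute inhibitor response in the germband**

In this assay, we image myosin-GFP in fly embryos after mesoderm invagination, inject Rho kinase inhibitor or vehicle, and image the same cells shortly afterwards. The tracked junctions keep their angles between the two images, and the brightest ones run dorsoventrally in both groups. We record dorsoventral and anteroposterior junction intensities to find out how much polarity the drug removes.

Use the standard orientation ratio. It would be unsafe if unequal pulling had rotated bright junctions relative to the body axes, since that changes the score without changing recruitment. These junctions hold their angles, so a changed ratio reflects changed intensities.

1. Subtract background from both images, because an offset flattens the ratio, especially once the drug dims the signal.
2. Class junctions at 60–90° from the anteroposterior axis as dorsoventral and those at 0–30° as anteroposterior. Fixed limits keep the groups comparable.
3. Divide mean dorsoventral intensity by mean anteroposterior intensity, and subtract each embryo's starting ratio from its final one. Pairing accounts for differing baselines.
4. Compare these changes between drug and vehicle, which controls for injection and bleaching. Base the confidence interval on embryos, because each receives one injection.
5. Look over the tracked angles in every new batch. Other laboratories report varying effects of tissue movement, so confirm that the geometry stays stable in your hands.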